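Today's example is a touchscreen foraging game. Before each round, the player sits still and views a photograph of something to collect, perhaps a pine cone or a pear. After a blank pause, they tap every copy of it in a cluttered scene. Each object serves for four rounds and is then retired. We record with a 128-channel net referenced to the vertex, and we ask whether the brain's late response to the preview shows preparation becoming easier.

Each preview sets off a succession of waves. A photographed object typically brings an N2, linked to novelty, and an N400, linked to semantic familiarity. A frontocentral negative slow wave can follow, just when you would expect the late positive component. Repeat the object and that negativity subsides, so the trace moves towards positive values. Name it by timing alone, and you will announce that practised players are working harder. Neither the touchscreen nor the extra electrodes protect you, because the cue is still a photograph.

So identify the wave first. Polarity depends on the reference, and ours sits right over the region of interest. Re-reference to averaged mastoids, recovering Cz, and baseline to the 200 ms before the preview. Pool rounds, inspect Fz, Cz and Pz, and map 475–700 ms. If you find lasting frontocentral negativity, take its signed mean at Cz for each round, and read a rise as shrinkage. Measure the N2 at 200–250 ms and the N400 at 350–450 ms separately.

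The evidence for this interpretation is slim, so check your own maps and collection times before claiming anything about effort.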